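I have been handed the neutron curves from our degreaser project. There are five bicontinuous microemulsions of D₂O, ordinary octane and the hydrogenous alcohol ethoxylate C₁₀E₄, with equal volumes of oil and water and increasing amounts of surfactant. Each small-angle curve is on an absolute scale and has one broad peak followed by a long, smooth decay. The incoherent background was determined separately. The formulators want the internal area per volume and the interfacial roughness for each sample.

I would normally fit the tail to I = Kq⁻⁴exp(−q²t²), which assumes one blurred step in scattering length density. Is there any reason to distrust that here? The trouble arises with bulky, hydrated sugar headgroups, which probably form a third level between oil and D₂O. Their extra high-q scattering makes the roughness t too small and the specific interface S/V too large. Charged di-rhamnolipid without salt may leave no Porod region at all.

Our only surfactant, however, is an ethoxylate. There are no sugar headgroups in these samples, so the ordinary analysis applies.

I will fit each peak with the Teubner–Strey model for the period and correlation length. Then I will subtract the measured background and fit K and t, choosing the window from the plateau in q⁴exp(q²t²)I as I always do. After integrating Q = ∫q²I dq in the same way for all five curves, I will calculate S/V = πφ(1−φ)K/Q with the oil fraction φ = 0.5. The formulators will get S/V and t with their usual uncertainties.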